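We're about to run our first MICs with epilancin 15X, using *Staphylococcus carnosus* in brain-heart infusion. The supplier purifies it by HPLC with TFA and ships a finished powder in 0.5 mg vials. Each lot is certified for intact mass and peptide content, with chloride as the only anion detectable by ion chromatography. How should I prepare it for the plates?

A charged product can hold on to an additive from its purification, and behave differently as a result. With this peptide, retained trifluoroacetate raises MICs for unexplained reasons, which is why freshly purified material is lyophilized at least three times from 2 mM HCl.

That requires the trifluoroacetate still to be there. Ion chromatography detects it, and your certificate specifies chloride alone, so you will already have the form that the treatment is meant to produce.

Just dissolve the powder in sterile water, using the certified peptide content to set the concentration. Make twofold dilutions to give 20 down to about 0.01 µM, inoculate at 10⁵ CFU/mL, and read after 18 hours at 37 °C.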